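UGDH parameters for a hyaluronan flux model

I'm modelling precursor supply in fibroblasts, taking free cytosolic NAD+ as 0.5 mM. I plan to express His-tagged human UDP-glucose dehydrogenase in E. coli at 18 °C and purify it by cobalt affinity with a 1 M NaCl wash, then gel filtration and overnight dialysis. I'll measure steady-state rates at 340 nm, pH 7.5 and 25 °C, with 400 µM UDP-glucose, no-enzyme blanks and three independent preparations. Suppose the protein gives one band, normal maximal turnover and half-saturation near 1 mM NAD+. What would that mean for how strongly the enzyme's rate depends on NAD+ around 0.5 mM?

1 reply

Taken at face value, a hyperbolic curve with half-saturation at 1 mM puts you at a third of maximal rate, with an elasticity of 1/(1 + 0.5), or about 0.67. A 10% rise in NAD+ would give nearly 7% more rate. The question is whether that number belongs to the enzyme or to the preparation.

Concentrated NAD+ stocks are acidic, but a neutralised stock in decent buffer takes care of that. NADH inhibits as it accumulates, which matters little at low conversion. Leached cobalt could damage the catalytic cysteine, but that should cost you maximal turnover, and yours is normal.

The expression host is harder to dismiss. Your enzyme is active inside E. coli, making UDP-glucuronate, which the bacterial enzyme ArnA can convert to UDP-4-keto-xylose. That closely resembles UDP-xylose, the feedback inhibitor that closes human UGDH into an inactive hexamer. A nucleotide sugar buried in that state could survive salt, gel filtration and dialysis, and would be invisible on a gel. Because substrate and cofactor together pull the enzyme towards its active state, you could see normal turnover at saturation while needing much more NAD+ to get there. All three preparations would agree, and no-enzyme blanks would reveal nothing.

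So I would read 1 mM as an apparent value, possibly for partly inhibited enzyme. If the unliganded protein half-saturated at 50 µM, purely for illustration, the elasticity would be 0.09, and your model would behave very differently. I can't be sure of carryover, but it is plausible enough that I wouldn't adopt 0.67 yet.

Split one preparation, dialyse half against excess UDP-glucose without NAD+ to displace any passenger, then buffer-exchange both halves and repeat the titration. Check heat-released nucleotides from each by LC-MS to confirm what was there and whether it left. If half-saturation falls, use the stripped value and model cellular UDP-xylose inhibition separately. If ligand-free enzyme still gives 1 mM, the strong dependence stands for your assay conditions.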